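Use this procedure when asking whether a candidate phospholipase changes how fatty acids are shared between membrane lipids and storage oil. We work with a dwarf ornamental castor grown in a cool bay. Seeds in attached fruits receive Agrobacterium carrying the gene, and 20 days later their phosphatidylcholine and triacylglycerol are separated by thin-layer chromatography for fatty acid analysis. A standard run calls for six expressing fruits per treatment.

1. **Date each flower and aim for about 40 days after pollination.** Oil is being made fastest then. Going earlier seems to give the gene a head start, but hardly any seeds injected at 20–30 days last until harvest. By 50 days, synthesis is fading.
2. **Cut open spare fruits.** Cultivar and temperature shift development, and the recommended age is only thinly supported. Look for distinct endosperm that is gaining oil and not drying.
3. **If unsure, try 35, 40 and 45 days.** Wait the whole 20 days, since early counts flatter survival. Adopt the youngest age yielding enough expressing seeds.
4. **Set aside extra fruits, because 50–60% will abort despite careful handling.** Use target ÷ (survival fraction × expressing fraction). If three quarters of survivors express, 6 ÷ (0.4 × 0.75) gives 20 per treatment.
5. **Inject about 300 µL into the endosperm at optical density 0.2.** Make a second hole so pressure can escape. Treat these as working settings.
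6. **Include age-matched empty-vector injections.** Verify expression, then compare both lipids and losses, as unequal survival can mimic a gene effect.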